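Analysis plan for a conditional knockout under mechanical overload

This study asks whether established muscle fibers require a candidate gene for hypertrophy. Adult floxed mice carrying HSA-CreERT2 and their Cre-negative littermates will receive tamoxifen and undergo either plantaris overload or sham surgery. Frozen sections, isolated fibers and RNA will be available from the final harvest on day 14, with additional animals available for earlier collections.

Dosing. The decisive requirement is that tamoxifen ends before overload begins. All mice will receive five daily doses on days −18 to −14 and none from surgery, on day 0, through harvest. The two-week gap is precautionary and will be extended if the protein is long-lived.

Rationale. Maintenance dosing might seem necessary because fusing cells import intact alleles. However, the driver can be considered fiber-restricted only while satellite cells remain at rest. Once their progeny differentiate, tamoxifen appears to trigger deletion in them as well, probably ahead of fusion. Impaired fusion could eliminate more than half the growth, blunt Akt signaling and protein synthesis, and increase fibrosis, all mimicking a defect of established fibers.

Initial deletion. We will determine recombination efficiency among myonuclei, e, in unoperated muscle. Expression after overload will not count as Cre failure, since progenitors, added nuclei and infiltrating cells can all contribute.

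Restored expression. We will measure the transcript within fibers by in situ hybridization and estimate the unrecombined myonuclear fraction as 1 − e × N0/N1, where N0 and N1 are nuclei per fiber in sham and overloaded muscle. Most fibers should receive a progenitor within two weeks, which single-section BrdU counts would greatly underestimate.

Specificity. Because the evidence for progenitor deletion is indirect and varies between laboratories, we will test sorted myogenic cells, including differentiating ones, on days 3–7. Tamoxifen-dependent recombination will prompt a longer washout.

Outcome. We will test the genotype-by-surgery interaction in fiber cross-sectional area, treating the mouse as the unit. Muscle weight can rise without fiber hypertrophy and will be secondary. New fibers will be identified by embryonic myosin around day 7, since it largely disappears by day 14.

Interpretation. Reduced growth with unrecombined progenitors will support a requirement in established fibers. Normal growth with substantial re-expression will be reported as inconclusive. If masking is suspected, a separate, continuously dosed group will be analyzed as deletion in both fibers and differentiating progenitors, with a Pax7-CreERT2 comparison to help separate their contributions.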